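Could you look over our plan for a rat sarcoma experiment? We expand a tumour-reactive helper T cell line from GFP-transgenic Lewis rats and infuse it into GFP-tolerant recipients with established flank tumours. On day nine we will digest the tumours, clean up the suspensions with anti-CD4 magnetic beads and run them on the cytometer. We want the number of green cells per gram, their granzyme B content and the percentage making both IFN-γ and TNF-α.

Leave out the anti-CD4 beads. In mouse melanoma, activated helper cells can give rise to many CD4-negative cells within a week, and these carry more granzyme while co-producing cytokines less often. If your line behaves similarly, its best killers would go out with the flow-through, leaving a smaller population that looks too polyfunctional. The evidence rests on one mouse TCR, so you need to find out whether it holds in rats.

1. Stain an aliquot of the infusion to document purity and CD4 expression.
2. Run unenriched digests with counting beads. Define donors as all live, single, GFP-positive cells, using tumours from uninfused rats to exclude autofluorescence.
3. Calculate cells per gram, granzyme B and antigen-induced cytokines from that entire gate.
4. Only then divide it by CD4 and repeat each readout. Take subset proportions from unstimulated tubes, because restimulation itself can reduce CD4.
5. Verify that green cells lacking CD4 carry the αβ TCR and are not CD8 cells or phagocytes.

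If that subset proves negligible in your day-nine tumours, requiring CD4 will make little difference there.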